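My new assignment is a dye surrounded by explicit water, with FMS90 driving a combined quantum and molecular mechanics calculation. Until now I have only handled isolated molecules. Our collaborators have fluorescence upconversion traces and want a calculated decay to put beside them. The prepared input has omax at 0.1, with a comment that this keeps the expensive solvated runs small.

A quick run could overstate the lifetime, and I might blame the water. At 0.1, even modest overlap with an existing function disqualifies a back-propagated child, closing off a route for decay. Jumping to 0.9 wouldn't rescue me, since FMS90 also demands that parent-child overlap exceed that very number at the spawning point. Adding solvent changes neither rule.

I'm resetting omax to 0.5. The usual 0.4 to 0.6 interval isn't guaranteed for my system, so I'll repeat a few identical snapshots and velocities at both ends and compare populations before sending anything.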